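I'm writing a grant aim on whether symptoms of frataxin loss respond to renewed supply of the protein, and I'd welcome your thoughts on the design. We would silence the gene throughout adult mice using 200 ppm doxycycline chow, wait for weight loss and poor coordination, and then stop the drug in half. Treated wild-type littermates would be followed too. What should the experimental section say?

It should include a way to supply frataxin while the mice still eat doxycycline. After withdrawal, such mice can recover weight and coordination although brain, heart and muscle remain badly depleted. Your controls cannot explain that recovery. The continuing group has both deficiency and drug, and healthy littermates cannot reveal harm that the drug might do only to deficient animals.

Induce for nine weeks and balance the groups on weight and rotarod performance. Withdraw one group of each genotype for nine weeks. Keep the rest on the drug and give an shRNA-resistant frataxin transgene, empty vector or vehicle. For intravenous AAV8, start at 0.5–1 × 10^14 vg/kg and check expression before titrating. Avoid 3 × 10^14 vg/kg, which overloads the heart with frataxin and kills these mice.

Because laboratories report differing results, blot cerebellum, cortex, heart, muscle and liver when function first improves, alongside both controls.

Transgene rescue would show that frataxin suffices, whereas failure would not implicate doxycycline, since the vector might miss critical cells. Make transgene versus empty vector the aim's primary test, with withdrawal as the comparison.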